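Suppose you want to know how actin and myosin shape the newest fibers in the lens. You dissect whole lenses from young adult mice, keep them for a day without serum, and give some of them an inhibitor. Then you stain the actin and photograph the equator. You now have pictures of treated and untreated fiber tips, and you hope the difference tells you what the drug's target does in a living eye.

That hope depends on your controls staying normal, and the key decision is to use only 1 ng/mL FGF2. You may remember 100 ng/mL from explant work, but that dose is for making epithelial cells differentiate. FGF restrains Rac-dependent protrusions, and just 5–25 ng/mL quiets and crowds the tips enough that you could miss a drug effect. With none, the hexagons deform and sprout extra protrusions.

So give everyone the same medium: M199 with 0.1% BSA, 2 mM L-glutamine, 100 U/mL penicillin, 100 µg/mL streptomycin and 2.5 µg/mL amphotericin B. To each 10 mL, add 10 µL of 1 µg/mL FGF2 made in PBS with 0.1% BSA.

Next comes inhibitor or matched solvent, and 0.2% DMSO is tolerated. Familiar doses can be excessive here too. Start (S)-nitro-blebbistatin at 40 µM, because 50 already makes fibers abnormal. For Y27632, start at 50 µM and avoid 100. For NSC23766, start at 100 µM and avoid 200. Establish where toxicity begins in your medium and stay beneath it, titrating any other compound afresh.

Incubate for 24 hours at 37°C in 5% CO₂. Fix in 10% neutral buffered formalin for three hours to overnight, then stain overnight at room temperature with phalloidin and Hoechst in PBS containing 1% Triton X-100.

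Now line up vehicle and freshly fixed lenses at the fulcrum. The youngest tips should be smooth hexagons, while slightly older ones should extend lamellipodia posteriorly. Spikes and stress fibers among the hexagons suggest too little active FGF2. Squeezed tips and lost lamellipodia suggest too much. If you see either, try 0, 0.5, 1 and 5 ng/mL and keep the best match. In treated lenses, shorter fibers and apically shifted nuclei in optical sections show that actomyosin inhibition worked.

The evidence is limited and largely qualitative, so check your own batch. Even 1 ng/mL may reduce normal lamellipodia, and the recipe is unproven for longer cultures or other species.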